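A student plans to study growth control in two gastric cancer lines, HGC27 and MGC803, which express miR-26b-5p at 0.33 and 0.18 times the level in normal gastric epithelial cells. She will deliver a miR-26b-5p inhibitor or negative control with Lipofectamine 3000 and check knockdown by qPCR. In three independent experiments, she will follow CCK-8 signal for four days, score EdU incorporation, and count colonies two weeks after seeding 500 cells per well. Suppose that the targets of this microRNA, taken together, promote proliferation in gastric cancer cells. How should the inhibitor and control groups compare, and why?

The inhibitor groups should grow more than controls in both lines, with a faster rise in CCK-8 signal, more EdU-positive cells and more colonies. miR-26b-5p represses its targets, so blocking it releases genes whose net effect is to drive proliferation.

Could the low starting levels mislead? They would erase the effect only if the remaining microRNA repressed almost nothing, and roughly a third or a fifth of normal still leaves some to inhibit. A low baseline may limit the size of the increase, but gives no reason for its direction to differ from that in cells with more. The expected result is therefore increased growth, consistent with miR-26b-5p restraining proliferation.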